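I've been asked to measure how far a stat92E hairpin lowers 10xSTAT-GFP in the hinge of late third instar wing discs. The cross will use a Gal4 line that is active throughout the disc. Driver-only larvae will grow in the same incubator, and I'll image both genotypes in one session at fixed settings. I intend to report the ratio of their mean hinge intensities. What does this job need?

The thing to ask is where my baseline comes from. Knocking down stat92E in just the anterior raises Unpaired expression and drives the untargeted posterior above normal, so using that neighbour as a reference overstates the loss. My driver, though, covers the whole disc, and my reference discs come from other larvae with no hairpin. Extra ligand in a knockdown disc cannot reach them. The plain comparison is right, so I'll subtract background, average hinge intensity for each genotype, and report the knockdown mean divided by the driver-only mean.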